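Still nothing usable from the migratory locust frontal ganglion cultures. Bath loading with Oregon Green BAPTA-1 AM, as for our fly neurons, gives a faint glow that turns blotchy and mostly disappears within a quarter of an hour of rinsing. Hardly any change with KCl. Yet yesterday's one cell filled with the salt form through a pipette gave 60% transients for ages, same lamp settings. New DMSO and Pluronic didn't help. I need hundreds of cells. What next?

Switch to Cal-520 AM. Cultured locust neurons can rapidly pump out and sequester several common AM dyes, which would explain both the fading and the blotches. The pipette fill shows that the optics work and that at least that cell responds well.

Wash for 10 minutes in L15 with 10 mM HEPES, pH 7.3, load with 8 µM Cal-520 AM in that medium for 90 minutes at 30°C, then rinse.

Cal-520 loads locust antennal lobe neurons well, but needs checking in frontal ganglion cultures. Take single images at 0, 15 and 30 minutes so that bleaching is negligible, then apply KCl and finally 5 µM calcimycin or ionomycin to raise calcium directly. Smooth, lasting fluorescence with good responses settles it. If cells stay dim even with ionophore, suspect dye loss or poor ester cleavage.

If fading persists, try probenecid, an organic anion transport blocker, at 1 to 2.5 mM throughout loading, rinsing and recording, comparing sister dishes without it. Dissolve it with NaOH and recheck the pH. If dye still disappears, try 20 to 50 µM MK-571. Both blockers can affect physiology, so check responses against a few salt-filled cells. If blotches persist, try 2 to 5 µM dye for about 30 minutes at 18 to 20°C to slow sequestration, then wash for 20 minutes.

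Should two rounds of this fail, move to a 10 kDa dextran indicator, introduced by bulk electroporation or during trituration. It needs no esterases, resists export and can label many cells at once, though you'll lose some and should pool extra ganglia.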